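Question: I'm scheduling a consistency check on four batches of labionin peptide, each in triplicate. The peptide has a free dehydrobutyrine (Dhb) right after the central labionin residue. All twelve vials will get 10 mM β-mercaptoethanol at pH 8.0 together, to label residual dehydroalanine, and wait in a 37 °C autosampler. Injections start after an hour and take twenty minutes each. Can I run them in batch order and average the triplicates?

Best answer: Your vials will react for different lengths of time, which is harmless only if nothing is still reacting. That assumption is risky when a normally slow group has been built into a ring, since its open-chain rate may no longer apply.

Your queue spans roughly one to five hours. If Dhb reacts during that window, every batch will look incompletely cyclized, and the last will look worst.

Dhb beside labionin's quaternary carbon looks sheltered, but cyclization can strongly activate it, probably through distortion. Going by the one scaffold characterized, expect about a third to carry adduct at one hour and over 70% at five, while linear Dhb stays unreacted. Averaging won't remove that drift.

Compare the batches instead by iodoacetamide labelling (+57.02 Da means free cysteine) and ring fragmentation, and confirm labionin by hydrolysis, derivatization and LC-MS. If you keep the thiol assay, stagger the additions so that each vial is read at exactly one and five hours. Calculate f = adduct/(adduct + unreacted), then k = −ln(1 − f)/t. A single adduct with a steady k near 0.3–0.5 per hour fits activated Dhb in a good batch.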